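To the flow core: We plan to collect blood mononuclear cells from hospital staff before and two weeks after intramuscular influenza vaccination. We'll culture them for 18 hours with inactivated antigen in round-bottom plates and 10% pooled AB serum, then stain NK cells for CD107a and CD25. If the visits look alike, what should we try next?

Reply: Your visits share an ingredient that can itself drive the measurement. A signal governed largely by something held constant may barely move, even when the samples have changed.

Here, anti-influenza IgG in the adult pool supports both markers at baseline, so you could wrongly dismiss the vaccine. CD25 also needs type I interferon, but not detectably IL-2, making it a poor guide to T cell help. Labs' results are mixed, so check this in your assay.

For cellular effects, compare intact and protein G-depleted portions of one serum lot, each at 10%, and measure IFN-γ, stratified by cytomegalovirus status. Depletion should lower CD107a and CD25 while sparing IFN-γ. For antibody effects, save each donor's plasma from both visits and compare CD107a on the same baseline cells, keeping vaccine types separate. It can rise after intramuscular vaccination, but can also fall.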